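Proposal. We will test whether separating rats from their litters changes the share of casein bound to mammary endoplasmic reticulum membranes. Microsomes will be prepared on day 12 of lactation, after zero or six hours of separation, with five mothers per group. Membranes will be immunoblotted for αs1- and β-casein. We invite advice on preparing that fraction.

Review. You define binding by joint recovery, which also captures whatever merely lies alongside. Cultures of whole lymph nodes overstate bacterial entry in this way, by including organisms lodged in the capsule. Your equivalent is luminal casein, and a change in stored cargo could masquerade as a change in binding.

Avoid carbonate at pH 11.2. Even with saponin, DTT and 1 M KCl it leaves luminal protein, some of which floats with membranes. Extract for 30 minutes at 4°C with 0.1% saponin in micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20), then pellet, wash and float. This should remove β-casein and preserve bound αs1-casein. Please confirm release of soluble protein disulfide isomerase in both groups.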